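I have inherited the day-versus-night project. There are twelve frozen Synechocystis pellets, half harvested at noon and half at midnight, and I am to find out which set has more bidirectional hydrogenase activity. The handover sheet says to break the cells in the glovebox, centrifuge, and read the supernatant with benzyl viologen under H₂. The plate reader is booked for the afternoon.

What catches my eye is that nothing happens between centrifuge and plate, so all the cells' small molecules stay with the enzyme. Glovebox or not, I could see only half the attainable rate and a trace that dies after thirty minutes or so.

I will therefore run 0.5 mL of each supernatant through a 5 mL desalting column in anoxic phosphate-glycerol buffer, collecting about 2.5 mL. That probably removes inhibitors or leftover oxygen, though the mechanism is unsettled. Desalted extract still fades, so I also need 2.5 mM reduced glutathione, added as I dilute the measured protein to 0.5 mg/mL. I must make it fresh, since the oxidized form depresses rates.

I will record 200 minutes at 545 nm and compare early, steepest, and late half-hour slopes. Any tube that meets air gets flagged and given 10 mM glutathione, with only slow, partial recovery expected.

I cannot assume the same gain in every preparation, so my first extract goes on the plate three ways: raw, column only, and column plus thiol.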